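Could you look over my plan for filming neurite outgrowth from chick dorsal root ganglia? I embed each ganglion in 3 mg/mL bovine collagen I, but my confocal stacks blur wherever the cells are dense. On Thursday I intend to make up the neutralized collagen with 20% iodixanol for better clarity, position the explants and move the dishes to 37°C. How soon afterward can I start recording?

Change the order, or your ganglia will probably be sitting in liquid. Iodixanol inhibits the fibril assembly that sets collagen, and even 3% can prevent gelation until it is removed.

Embed without it and incubate at 37°C for 30–60 minutes, until firm. Then overlay isotonic iodixanol medium, exchanging it two or three times over roughly an hour for a 1 mm gel. Record in that medium.

Its effect on finished fibrils is uncertain, so confirm that a spare gel lasts the session and neurites still grow. If premixing is unavoidable, use covalently crosslinked collagen.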